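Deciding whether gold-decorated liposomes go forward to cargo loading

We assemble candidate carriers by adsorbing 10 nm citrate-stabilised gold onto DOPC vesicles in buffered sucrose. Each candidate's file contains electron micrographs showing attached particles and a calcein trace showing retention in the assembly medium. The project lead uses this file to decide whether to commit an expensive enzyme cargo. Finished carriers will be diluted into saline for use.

Do not approve a carrier on retention in sucrose. This gold can bind and bend DOPC with negligible leakage in low salt, then cause rapid release in 100 mM NaCl.

1. Make sucrose and saline media with equal buffer and pH, matched to the measured internal osmolarity, so that osmotic stress cannot decide the outcome.
2. Split one calcein-loaded batch between them, with and without gold at the production ratio. All four samples are necessary, because bare vesicles staying sealed in saline says nothing about salt and gold together.
3. Record time courses and lyse with Triton. Put them on a common scale with 100 × (F − Fblank)/(FTriton − Fblank), taking bare vesicles in the same medium as the blank.
4. Examine light scattering and the plasmon peak in each medium, because salt may also aggregate the gold.
5. Withhold cargo from candidates that leak in saline, since that is where they must work.
6. Retest the remainder in the final formulation. Direct evidence covers only one particle size and salt concentration, and proteins may change the outcome.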